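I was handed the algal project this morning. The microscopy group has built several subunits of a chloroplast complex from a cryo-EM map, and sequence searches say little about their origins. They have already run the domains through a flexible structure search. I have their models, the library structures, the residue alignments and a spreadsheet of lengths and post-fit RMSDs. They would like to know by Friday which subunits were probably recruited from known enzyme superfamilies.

What does that RMSD column actually measure? The search moved fragments separately before calculating it. Unrelated proteins contain plenty of similar short pieces, so a chance hit can be bent into a convincing fit. I could raise the bend penalty, but any remaining bends would still hide differences in layout. I want the search's choice of residues, scored on structures that nobody has bent.

I'll start by extracting the N matched pairs for each hit. If the program finishes by adding residues under a rigid distance cutoff, I'll try to get the earlier list, as that addition changes both length and RMSD.

Next comes the essential part. I'll throw away the fragment transformations and take Cα positions from the original models and library files. Subtracting each side's matched centroid gives column vectors aᵢ and bᵢ. I'll build H = Σbᵢaᵢᵀ, get its SVD, H = USVᵀ, and use the single rotation R = V diag(1, 1, det(VUᵀ)) Uᵀ. My new column is √(Σ‖aᵢ − Rbᵢ‖²/N), with no outliers removed. It should generally exceed the bent value over the same residues. If it is lower, I'll look for a bug.

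I also need labeled library pairs processed identically. On those I'll choose m and a cutoff for s = RMSD − mN, rejecting as many negatives as possible while keeping 90% of homologs below the cutoff. If the group wants p-values, I'll standardize s against random unrelated pairs and take the lower normal tail, provided a normal curve fits.

I don't know how much this will help with these models. I'll compare bent and rigid true negative rates at matched sensitivity on superfamilies left out of training, keeping hard decoys apart from easy random ones.

Before Friday I must look through the rejects for large hinge motions and consider scoring their domains individually. My report will also say that this score has not been shown to distinguish ancestry from a merely shared fold.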